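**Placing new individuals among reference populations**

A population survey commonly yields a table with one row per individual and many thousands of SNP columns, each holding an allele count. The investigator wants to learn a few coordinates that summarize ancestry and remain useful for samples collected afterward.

When training a contrastive encoder for this purpose, build positive pairs chiefly by flipping alleles. Masking seems safer because it falsifies nothing, yet alone it can multiply classification error on unseen samples about fourfold, even when applied heavily. Give each view a flip probability sampled uniformly from 0 to 0.99; biological realism is unnecessary. Selected homozygotes turn heterozygous, and selected heterozygotes turn into either homozygote with equal odds. Add masking afterward at its own random rate. Evidence beyond strongly differentiated populations is thin, so compare training with and without flips on reserved individuals.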